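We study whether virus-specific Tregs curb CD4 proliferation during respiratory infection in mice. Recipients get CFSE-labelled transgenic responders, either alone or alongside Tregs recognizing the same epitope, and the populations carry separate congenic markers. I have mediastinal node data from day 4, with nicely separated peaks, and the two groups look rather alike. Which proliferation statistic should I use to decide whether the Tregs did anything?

Most people would fit the peaks and compare expansion indices, ΣNᵢ/Σ(Nᵢ/2ⁱ), where Nᵢ is the number of cells in generation i. That calculation cannot recover cells that have left. Controls export divided responders, whereas specific Tregs apparently detain them, so one node harvest can hide suppression or even reverse it.

You need a time course across organs. Use a pilot without Tregs to choose consecutive days covering first divisions, splenic arrival and declining node numbers, beginning with days 3 to 5. Allocate three to five mice or more to each group at each harvest. Count responders with beads in mediastinal node, spleen, lung and an inguinal node, gating out Tregs. Compare CFSE at every site, calculating the index only where both undivided and divided cells are plentiful enough to fit.

Suppression is supported by less dilution and lower numbers across organs with unchanged Annexin V staining. Accumulation confined to the draining node suggests retention, although evidence for that mechanism remains indirect. Check CXCR3 too, because poor Th1 homing can lower lung counts. Late profiles may understate suppression, since CFSE resolves about nine divisions at most.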